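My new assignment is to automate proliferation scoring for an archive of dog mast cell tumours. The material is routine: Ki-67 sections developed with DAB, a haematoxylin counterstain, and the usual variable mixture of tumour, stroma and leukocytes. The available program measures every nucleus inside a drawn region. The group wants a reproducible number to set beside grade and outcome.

Brown signal in these sections comes from antibody bound to Ki-67 in cycling cells, including reactive stroma, and often from weak nonspecific staining of granulocytes. The program adds it all together. Since most mast cell tumours cycle slowly, the bystanders can easily score positive more often than the tumour does. I should therefore expect inflammation to push the index up, and total positive density with it, unless our granulocytes are unstained.

Intensity gives me a partial way out. My main number will be strongly positive nuclei ÷ mm² of tumour, after excluding ulcers, adnexa, big vessels and lymphoid clusters. I'll sample nuclear centres to avoid edge signal and provisionally call a nucleus strong above an optical density of about 0.56, where OD = log10(255/DAB value). Before fixing that limit, I must confirm on our inflamed sections that it leaves granulocytes out and keeps well-labelled tumour nuclei.

I'll archive the weaker classes and percent positive, since real proliferation hides there too. Cases with over one inflammatory cell per ten tumour cells get flagged, and analyses get run with and without them. Tumour specificity remains unproven without double labelling, and any survival association will be exploratory.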